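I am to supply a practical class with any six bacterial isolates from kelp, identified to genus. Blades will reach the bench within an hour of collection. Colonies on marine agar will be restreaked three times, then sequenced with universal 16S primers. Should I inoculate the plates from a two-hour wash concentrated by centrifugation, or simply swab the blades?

Bacteria dying in storage would be the obvious concern, but these blades will be only an hour old.

More interesting is that I would be scraping a host whose own DNA answers to my primers. Swabs damage seaweed cells, which is probably why they can give more chloroplast reads than a detergent–enzyme wash followed by clearing and pelleting. In direct community sequencing, I would also be wary of bead-beating kits and put removal of kelp inhibitors before yield.

All of that matters only if host material reaches the PCR. My swab may well smear chloroplasts and alginate across the first plate, but neither can multiply there. After three restreaks, my template will come from a purified bacterial colony, whose identity cannot depend on how bruised the kelp was. Nor must my six represent the community. I will swab, streak and sequence as usual.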